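A GFAP-CreER mouse is supposed to let you delete genes in glia. I've been reading that one line also hits rare cells lining skin blood vessels, enough to cause vascular cancers with certain deletions. Anyone who stains only for the expected cell types misses them, so the vessels have to be searched deliberately.

A Rorc reporter, used to count innate lymphoid cells, also marks T cells. Those with little receptor on their surface get through the usual exclusion and inflate the total, unless CD5 is stained. Both tools reach further than their names suggest, and only an unrelated identifier shows how far.

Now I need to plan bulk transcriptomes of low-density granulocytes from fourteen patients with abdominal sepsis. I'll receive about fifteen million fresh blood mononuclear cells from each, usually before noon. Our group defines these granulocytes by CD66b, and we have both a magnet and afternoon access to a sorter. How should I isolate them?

Our definition also trusts one label to exclude everything else, in a state where other cells may wear it. CD66b is my GFAP or Rorc, and the uninvited cells here are monocytic. In sepsis, beads can capture CD66b-low CD14⁺CD15⁻ cells along with CD66b-high granulocytes, all counting as CD66b⁺. Their abundance is uncertain, but monocytes generally yield more RNA than mature neutrophils, so even a minority could lend my granulocytes a false monocytic program.

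I'll use the sorter, staining for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. As with the vessels, I must look where the extra cells would be, so the scatter gate will include monocytes. I'll set positivity with fluorescence-minus-one controls, divide low from high by the observed populations, and collect live, single CD66b-high CD14⁻ cells, recording both subsets before and after each sort.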